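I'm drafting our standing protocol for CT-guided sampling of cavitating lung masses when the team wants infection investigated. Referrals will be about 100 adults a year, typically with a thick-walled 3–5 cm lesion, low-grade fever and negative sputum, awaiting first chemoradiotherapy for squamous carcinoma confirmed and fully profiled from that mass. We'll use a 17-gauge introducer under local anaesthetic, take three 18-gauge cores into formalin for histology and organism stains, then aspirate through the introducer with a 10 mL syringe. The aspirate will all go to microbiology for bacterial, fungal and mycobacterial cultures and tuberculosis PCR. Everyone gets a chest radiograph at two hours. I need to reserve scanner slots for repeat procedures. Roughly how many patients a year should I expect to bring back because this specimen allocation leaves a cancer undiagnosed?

Let's start with what the patient brings to the scanner: squamous carcinoma already confirmed and fully profiled from this same mass. For our allocation to cause a recall, it would have to lose some cancer information that the team still needs.

We take the cores first, and they go into formalin. They could contain only necrotic debris or inflamed cavity wall, which would matter in a first diagnostic biopsy. Here, a core without tumour does not overturn the diagnosis, and we need no tissue for molecular testing. Could we miss a second tumour component? Any needle sample can, but all three cores already reach the pathologist, so the allocation is not the cause.

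Next we aspirate, and the syringe may well contain malignant cells. They go to microbiology, where nobody will look for them. In an undiagnosed mass, we could occasionally be discarding the only diagnostic material. In these patients, cytology would just show us a cancer we already know about, so dividing the aspirate would take material from the question we were asked to answer.

That question could still go unanswered. A thick-walled cavity may yield little fluid, and fixed cores cannot be cultured, so there is some risk of a repeat for microbiology. The radiograph may also show a pneumothorax that needs treatment. Neither event leaves a cancer undiagnosed, and neither can be estimated from the miss rates of diagnostic cancer biopsies.

We should therefore expect essentially zero patients a year out of the 100, and we can be very confident of that for the referrals described. Keep the allocation and reserve no repeat slots for missed cancer.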